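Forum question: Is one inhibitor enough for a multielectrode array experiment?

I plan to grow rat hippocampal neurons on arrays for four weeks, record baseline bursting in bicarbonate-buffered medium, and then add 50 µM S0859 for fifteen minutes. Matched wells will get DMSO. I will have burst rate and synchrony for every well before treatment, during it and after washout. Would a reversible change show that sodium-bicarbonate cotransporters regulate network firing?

Best answer: No. At that dose, S0859 blocks postsynaptic GABA-A responses within minutes in mature hippocampal cultures, so your arrays would be recording a network stripped of fast inhibition. DMSO and washout only tie the change to the drug.

For any other dose, first record responses to focal isoguvacine, a GABA-A agonist, before and during treatment in sister cultures. Credit the transporters only if those responses hold and an independent manipulation agrees. Drop the 50 µM wells and test the question genetically, for example by comparing NBCe1-knockout mouse cultures with cultures from wild-type littermates.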